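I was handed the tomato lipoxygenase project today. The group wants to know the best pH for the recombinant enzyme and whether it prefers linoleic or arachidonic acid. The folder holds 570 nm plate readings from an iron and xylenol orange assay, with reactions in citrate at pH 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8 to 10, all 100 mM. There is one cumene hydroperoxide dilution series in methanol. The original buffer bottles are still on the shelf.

My first instinct is to divide everything by that one slope, since the reagent's acid ought to swamp any buffer. But the response still depends on what the sample came in. Tris at pH 10 can give around twice the color of Tris at pH 8 for equal peroxide. I would be plotting detector sensitivity mixed with enzyme activity, and more replicates would never show it.

So my main job is six curves, each with a blank, made at 100 mM from those bottles. Luckily none is phosphate, which would tie up the iron. I'll repeat the reactions and no-enzyme controls alongside them so everything shares one reagent batch.

I need fresh 9:1 methanol/water containing 440 mM perchloric acid, 2.0 mM ferrous sulfate and 0.29 mM xylenol orange. That should stay linear to around 100 µM. If the signals are faint, 110 mM acid buys severalfold more sensitivity, but the ceiling drops to roughly 20–35 µM and I still need all six curves.

Each well gets 30 µL of solution and 150 µL of reagent, then 15 minutes at room temperature before I read it at 570 nm. I'll fit each linear stretch separately, subtract the control from every sample, and divide by the slope belonging to its buffer and pH. Rates come after that.

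The substrate question needs a smaller adjustment. Both products give less color than cumene hydroperoxide, the arachidonic one somewhat less again. I'll run them beside cumene standards and multiply my cumene equivalents by (cumene slope / product slope).

The buffer effect is thinly documented, only for cumene hydroperoxide, and its cause is unsettled. I'll therefore test known amounts of real product in all six buffers. Where ultraviolet transparency allows, I'll also check linoleic hydroperoxide at 234 nm (ε = 25,000 M⁻¹ cm⁻¹), without assuming the assays agree away from pH 6.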